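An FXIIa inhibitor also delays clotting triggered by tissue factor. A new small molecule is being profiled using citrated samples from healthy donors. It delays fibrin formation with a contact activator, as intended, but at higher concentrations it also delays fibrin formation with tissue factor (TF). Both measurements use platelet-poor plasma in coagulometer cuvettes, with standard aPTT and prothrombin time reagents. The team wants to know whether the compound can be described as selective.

Inhibition in the presence of TF can be an on-target effect when whole blood flows briefly at arterial shear over a modest coating of immobilised TF. Fibrin there can remain partly FXIIa-dependent, making collagen/TF a useful primary test surface. Even that finding varies between laboratories and needs checking locally with corn trypsin inhibitor (CTI).

This measurement, however, is a standard prothrombin time (PT) in plasma. The reagent supplies a large excess of TF and produces a clot within seconds, without needing FXIIa. Even severely factor XII-deficient plasma has a normal PT. Treat it as an FXIIa-independent control in the usual way, and investigate the delay as a probable off-target effect.

1. Repeat the aPTT and PT in duplicate across a concentration series, keeping solvent content and plasma dilution identical in all cuvettes.
2. Include vehicle and 40 µg/mL CTI. CTI should lengthen the aPTT while leaving the PT essentially unchanged, which confirms that your reagents separate the pathways.
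3. Inspect the samples for precipitate or colour. If either could disturb optical detection, repeat with a mechanical endpoint.
4. Divide each treated clotting time by its matched vehicle time, and plot both ratios against concentration.
5. Measure the PT in factor XII-deficient plasma with and without compound. A delay that persists cannot be due to FXIIa inhibition.
6. Run a thrombin time. Prolongation points towards thrombin inhibition or impaired fibrin polymerisation, while a normal result directs attention upstream.
7. Measure potency against purified thrombin, factor Xa and TF–factor VIIa, and compare it with potency against FXIIa. Include factor XIa and plasma kallikrein, whose inhibition the PT would miss.

If the PT delay is reproducible and is not an artefact, report that the compound is not selective at those concentrations. Restrict any selectivity claim to the range in which it inhibits FXIIa while sparing both the PT and the other enzymes.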